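Seeing few stained cells at the sides of the mouse corpus callosum, you might decide that astrocytes are scarce there. But many of these support cells simply lack S100B, the marker being stained, although it serves well at the midline.

In fetal mouse ovaries, bridges between germ cells seem to multiply with age when counted by the protein TEX14, which young bridges often have yet to acquire. Both stains register a particular kind of object and get credited with a census.

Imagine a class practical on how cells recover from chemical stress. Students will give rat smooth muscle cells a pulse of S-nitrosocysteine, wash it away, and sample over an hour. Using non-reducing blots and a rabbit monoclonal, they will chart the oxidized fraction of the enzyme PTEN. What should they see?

Their antibody is also taking a census, and protein in an unrecognised state will be left out. S-nitrosocysteine can oxidize PTEN into just such a state, probably by concealing the antibody's binding site. Like the unstained astrocytes, it seems absent, and like maturing bridges, any that recovers will seem newly made. Expect a deceptively low curve, suggesting little to recover from.

The students should instead follow loss of the reduced band, corrected for total protein and compared with untreated cells. They should also split each extract, adding vehicle, 20 mM DTT or 20 mM ascorbate for half an hour. A band restored by DTT, but not ascorbate, points to PTEN that was there throughout, held in a disulfide.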